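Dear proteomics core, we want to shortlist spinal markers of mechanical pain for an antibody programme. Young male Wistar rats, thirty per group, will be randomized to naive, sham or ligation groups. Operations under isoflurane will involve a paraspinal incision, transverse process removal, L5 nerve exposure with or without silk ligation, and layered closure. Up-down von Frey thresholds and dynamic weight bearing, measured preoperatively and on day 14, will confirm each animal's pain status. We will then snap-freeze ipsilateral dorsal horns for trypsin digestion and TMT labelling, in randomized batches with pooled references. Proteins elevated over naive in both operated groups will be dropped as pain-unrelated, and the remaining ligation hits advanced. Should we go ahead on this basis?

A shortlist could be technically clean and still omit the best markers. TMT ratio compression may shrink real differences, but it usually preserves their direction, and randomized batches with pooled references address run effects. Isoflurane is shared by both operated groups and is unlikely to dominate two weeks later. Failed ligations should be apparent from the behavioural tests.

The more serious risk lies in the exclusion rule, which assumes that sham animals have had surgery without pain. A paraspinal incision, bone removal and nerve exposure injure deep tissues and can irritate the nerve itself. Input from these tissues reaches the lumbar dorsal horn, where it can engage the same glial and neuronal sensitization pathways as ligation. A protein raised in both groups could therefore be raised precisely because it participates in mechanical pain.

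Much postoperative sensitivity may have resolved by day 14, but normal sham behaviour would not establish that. What do the tests leave unmeasured, even in the paw itself? The up-down method stays near threshold and records only whether withdrawal occurs, while weight bearing reflects ordinary loading. An exaggerated reaction to an already painful force could escape both. With surgery so close to L5, apparently recovered shams could still have paw hyperalgesia, and the filter would remove its markers. Findings on sham recovery are mixed across labs, so this needs checking directly.

The work can go ahead with two changes. Grade response intensity across filaments up to about 100 g, preoperatively and on day 14, and compare the change in area under the suprathreshold curve between sham and naive rats. Unless that comparison rules out a meaningful excess, treat shams as surgical controls that may still hurt, and retain shared proteins as candidates.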